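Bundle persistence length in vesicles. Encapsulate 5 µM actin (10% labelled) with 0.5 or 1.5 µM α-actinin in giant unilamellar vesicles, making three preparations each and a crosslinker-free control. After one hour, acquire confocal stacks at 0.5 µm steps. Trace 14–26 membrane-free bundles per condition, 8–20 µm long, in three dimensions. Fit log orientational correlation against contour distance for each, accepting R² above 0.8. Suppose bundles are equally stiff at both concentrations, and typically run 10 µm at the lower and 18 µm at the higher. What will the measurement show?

Orientational correlation decays exponentially with contour distance, so the slope of its logarithm depends on stiffness. Could tracing 10 µm in one condition and 18 µm in the other create a difference? That would require the slope to change with length, but a longer trace of an equally stiff bundle simply extends the same expected line. Both lengths span roughly 20 or more sampling steps, and using membrane-free bundles avoids bending imposed by the vesicle wall. Individual fits will scatter widely, but any length bias should be small beside that scatter. The measurement will show similar persistence lengths at 0.5 and 1.5 µM α-actinin, with broadly overlapping distributions.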